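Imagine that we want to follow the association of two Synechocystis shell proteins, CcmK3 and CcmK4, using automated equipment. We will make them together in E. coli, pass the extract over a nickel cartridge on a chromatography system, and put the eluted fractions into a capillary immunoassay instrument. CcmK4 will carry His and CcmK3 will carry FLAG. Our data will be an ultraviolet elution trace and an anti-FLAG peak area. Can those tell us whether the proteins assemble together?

They can, but your most important decision comes at the cloning bench. You might naturally put both tags on the C-termini. With these two proteins, you then recover less bait and less partner. Put both on the N-termini and the signal is weakened again. The instrument will measure that small peak very precisely, and you may talk yourself out of a real association.

So put His4 at the N-terminus of CcmK4, and put FLAG at the C-terminus of CcmK3. Why are the same-end versions worse? Nobody knows, although each subunit may simply have one end that takes a tag badly.

Now, alongside your sample, run CcmK4 co-expressed in His-tagged and FLAG-tagged forms. That is your positive control. Also run cells that made the two proteins separately and were pooled before lysis. Check the eluates on a stained gel, because an ultraviolet peak does not prove that you have intact bait.

Expect a large CcmK3 peak, though smaller than the positive control. When you have that peak, intact bait and nothing from the pooled cells, call it co-assembly.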